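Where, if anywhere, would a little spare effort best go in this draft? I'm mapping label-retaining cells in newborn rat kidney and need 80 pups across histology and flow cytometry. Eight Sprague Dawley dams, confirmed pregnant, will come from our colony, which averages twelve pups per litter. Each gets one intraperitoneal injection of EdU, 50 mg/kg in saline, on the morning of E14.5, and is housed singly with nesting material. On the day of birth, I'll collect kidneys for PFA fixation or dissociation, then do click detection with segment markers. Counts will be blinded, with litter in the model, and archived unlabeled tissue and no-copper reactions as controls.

Eight litters of twelve gives you 96 pups against a requirement of 80, so you can lose one litter, but not two. That average also comes from pregnancies that were presumably never exposed to EdU, which makes me look harder at the week between injection and birth than at anything afterward.

The detection side is already well covered. Unlabeled tissue and no-copper reactions will expose kidney autofluorescence and nonspecific dye binding, while blinding and modeling litter handle the main counting problems. Dilution of the label in rapidly dividing cells is what you want from a chase. Confirmed pregnancy removes most of the worry about empty dams, and nesting material and prompt collection limit losses after delivery.

None of that tells you whether the fetuses tolerate the label. EdU incorporated into DNA can provoke damage responses, arrest and death during subsequent cell cycles. A dose of 50 mg/kg is familiar from short pulses, where tissue is collected before much of that can happen. Yours will sit for about a week in embryos that are rapidly building organs, including a kidney at an early stage of branching. The dams could look perfectly well and still resorb fetuses or deliver dead or stunted pups. Even among survivors, a brightly labeled cell might have kept its EdU because the EdU stopped it dividing, and your staining controls would look flawless. I cannot say this will happen at your dose, but the draft stakes all eight pregnancies on its not happening.

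Put the spare effort into injecting two dams first and following them to birth, with the other six mated later so that they do not pass E14.5 while you wait. Compare live litter size, pup weight and kidney histology with your colony norms and archived tissue. If these look normal and labeled cells are detectable, count those pups toward the 80 and continue unchanged. If litters are lost or growth is impaired, lower the dose and establish that it gives healthy, labeled newborns before committing the rest.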